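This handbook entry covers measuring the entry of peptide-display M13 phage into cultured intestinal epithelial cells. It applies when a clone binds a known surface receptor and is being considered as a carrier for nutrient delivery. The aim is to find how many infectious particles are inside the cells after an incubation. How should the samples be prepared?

1. Test surface removal first, because leftover phage counts as uptake. Cold acid leaves phage PK1A2 on kSK-N-SH neuroblastoma cells, so incomplete stripping is a risk to check with M13.
2. Bind fluorescent phage at 4 °C, which inhibits entry, and compare stripped with unstripped wells. Keep acid or protease if surface signal reaches background and controls show that cells and internal phage stay intact.
3. If phage remains, try the matching soluble receptor as a competitor. The sequence that works for PK1A2 is two medium washes, three five-minute incubations at 37 °C with 1 mg/mL polysialic acid in medium, and five PBS washes. Substitute your receptor but retain the whole sequence, since warmth, medium and washing may contribute.
4. Repeat the fluorescence test with and without competitor, watching for new vesicles, because warming can permit entry. If the competitor-free version clears the surface without them, it suffices.
5. Titer matched lysed and unlysed cells, using lysis that preserves infectivity. The unlysed count estimates external phage and should be comparatively small.
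6. Adopt the strip that passes, and report lysed minus unlysed plaque-forming units.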